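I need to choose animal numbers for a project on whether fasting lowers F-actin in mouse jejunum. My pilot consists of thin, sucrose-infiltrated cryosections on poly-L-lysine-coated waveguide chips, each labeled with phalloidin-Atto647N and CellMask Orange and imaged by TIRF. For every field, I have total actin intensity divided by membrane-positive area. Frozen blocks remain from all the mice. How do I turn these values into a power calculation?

Repeat the pilot staining before estimating variance. On waveguide chips, phalloidin combined with CellMask leaves dense bright spots that phalloidin alone does not, which can inflate your numerator. CellMask also binds the chip, so background may enlarge your denominator. The evidence is qualitative, and there is no correction factor.

1. Place adjacent sections on separate chips that never share liquid.
2. Remove the sucrose-methylcellulose with three 10-minute PBS washes at 37 °C.
3. Give one chip phalloidin at 1:100 and the other CellMask at 1:2,000, in PBS for 15 minutes at room temperature. Wash twice for 5 minutes.
4. Add Sytox Green at 1:500 for 10 minutes to both for landmarks, wash twice and mount.
5. Before recording membranes, illuminate through the waveguide until off-tissue background levels off.

Confirm that actin follows the brush border and that bare waveguide is free of spots. Then calculate your ratio over matched tissue regions, average within each mouse, and use the standard deviation between mice in the power calculation.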